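Prototype fitting is meant to find the places in a picture that attract our memories of where a dot appeared. You tell it how many places, and it tells you where. Ask for too few, and it lumps neighbouring regions together, returning locations that may represent none of them well.

Now take a geneticist dating a species' spread from DNA differences. Her model allows one expansion. Given traces of two, it dates the more prominent and can still pass its fit test, so sites with a common past appear to differ. Both researchers dictated a structure, and their estimates paid for it.

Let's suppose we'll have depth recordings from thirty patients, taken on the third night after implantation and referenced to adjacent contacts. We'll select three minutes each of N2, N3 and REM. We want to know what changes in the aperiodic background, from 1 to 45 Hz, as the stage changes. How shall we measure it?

We too must choose a structure, and whatever we leave out will push on what we leave in. Draw a straight line through the log-log spectrum and you've declared the number of bends to be zero, just as they declared their numbers of places and expansions. But these spectra have a knee. Slide it downward, and more of the band is falling, so your slope moves, like their locations and dates. You'd announce that N3 has the largest exponent.

Now, no analogy tells you what happens when you free the knee. The evidence, still exploratory, is that the exponent becomes nearly the same in all three stages. Even REM's often steeper 30–45 Hz slope doesn't predict it. So fit both models, and compare them by the Bayesian information criterion, since R² can be superb for either. Flag knees outside the band, report both exponents, and name knee frequency as your primary outcome, expecting it to be lowest in N3.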